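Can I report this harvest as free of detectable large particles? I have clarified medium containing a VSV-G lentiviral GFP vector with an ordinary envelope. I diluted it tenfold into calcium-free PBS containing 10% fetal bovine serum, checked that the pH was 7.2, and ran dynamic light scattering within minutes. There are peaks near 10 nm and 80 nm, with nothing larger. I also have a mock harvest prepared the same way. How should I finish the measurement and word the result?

A hasty answer would get this wrong by warning that your vector must be clumped and that the instrument has missed it. These vectors do form clusters near 400-500 nm when serum protein is scarce relative to virus, as it is after purification into plain PBS. You diluted the virus tenfold into 10% serum, so each virion has plenty. Your straightforward reading is right, and you do not need a serum titration.

A separate state near 200 nm develops with serum, calcium and pH above about 7.4. Your fresh, low-calcium sample at pH 7.2 does not meet those conditions either.

Finish the measurement as you normally would.

1. Use clean cuvettes and filtered buffer, leaving the diluted vector unfiltered so that any large particles remain visible.
2. Let the sample reach the set temperature, and enter a viscosity appropriate to the diluent.
3. Measure the sample, diluent and mock at the same attenuation and measurement position, so that their intensities are comparable.
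4. Take three runs of each. Check that the count rates are steady and that the correlation curves reach baseline without a slow tail.
5. Record the intensity peaks separately, because one average diameter describes this mixture poorly.
6. Note the dilution, serum content, pH and time since mixing.

The 10 nm peak is where free protein appears. The 80 nm peak lies in the approximate 60-100 nm range expected for dispersed vector in serum. It overlaps serum particles near 60 nm, so your mock will probably show something there too, and you should not quote it as an exact virion diameter.

If the repeats agree, write: "No large particles were detected after tenfold dilution into PBS with 10% serum at pH 7.2." That statement applies to the sample as you measured it.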